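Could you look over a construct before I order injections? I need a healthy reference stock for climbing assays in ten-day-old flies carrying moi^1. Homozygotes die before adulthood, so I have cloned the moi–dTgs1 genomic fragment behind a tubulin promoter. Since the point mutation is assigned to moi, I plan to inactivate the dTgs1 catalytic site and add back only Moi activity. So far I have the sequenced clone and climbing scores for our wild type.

Moi and dTgs1 come from one message, and moi^1 also leaves only about half the normal dTgs1. Your design would give living but impaired flies, a low baseline that could hide climbing defects. Keep both coding sequences intact, in their natural arrangement. Run replicated dTgs1 westerns on control, mutant and rescued larvae, dividing each signal by its loading control and then by the control ratio. Look for recovery to about 1. Score wing expansion before discarding any adults. Normal adult climbing has not been established for this rescue, so check it against background-matched wild type.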